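Does a weak reading mean that there was little to find? After a small batch of cell-derived vesicles is loaded with fluorescent cargo, ultracentrifuging away the excess can abolish nearly all vesicle-associated signal. The vesicles are probably being lost, but the carrier gets blamed.

Stained bacterial films mislead in a related way. Ethanol can leave more dye behind in treated films than in controls, hiding a true increase until a second extraction with acetic acid. Both readings reflect what the workup delivers, which can be far from what the sample held.

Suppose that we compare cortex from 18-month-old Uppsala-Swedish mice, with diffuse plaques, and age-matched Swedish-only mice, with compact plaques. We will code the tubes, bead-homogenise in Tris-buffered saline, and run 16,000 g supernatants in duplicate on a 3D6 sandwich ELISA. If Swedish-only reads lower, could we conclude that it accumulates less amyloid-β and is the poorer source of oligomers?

Neither claim would follow. Compact cores should stay in the pellet, much as dye stays in the film, so Swedish-only burden is understated. As with the vesicles, the spin also determines which particles get counted. Fragments of diffuse plaque probably survive 16,000 g, allowing Uppsala-Swedish to lead despite less total amyloid-β and fewer small oligomers. At 100,000 g the order reverses. Re-extracting the pellet would address burden, but oligomers call for a harder spin.

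1. Homogenise all samples identically at 1:5, and spin for one hour at 16,000 g and 4 °C.
2. Keep half of each supernatant, and spin the rest at 100,000 g.
3. Assay both in dilution series to obtain the concentrations C16 and C100.
4. Calculate the sedimentable share, 1 − C100/C16.
5. Choose by the fraction needed, favouring diffuse-plaque tissue for maximum 16,000 g signal and compact-plaque tissue for aggregates soluble at 100,000 g.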